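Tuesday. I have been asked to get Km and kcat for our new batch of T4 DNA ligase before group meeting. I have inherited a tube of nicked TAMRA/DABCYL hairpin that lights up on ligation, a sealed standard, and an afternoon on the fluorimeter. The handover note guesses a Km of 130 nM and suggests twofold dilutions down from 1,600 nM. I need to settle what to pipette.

If I rush that series into a fit, both constants could come out low. Concentrated beacon can brighten late, making a healthy enzyme look slow. Trouble may start around 300 nM, though that number is poorly established, so I need to find my own limit.

I'll put triplicates at 12, 25, 50, 80, 115, 150, 185 and 220 nM, with roughly 1 nM ligase and saturating ATP. Reactions at 300, 600 and 1,200 nM will be scouts. My cutoff goes comfortably below any lag or drop in rate.

What if it looks like inhibition? Before fitting any Ki, I'll run early-stopped reactions across the range with quencher-free, end-labelled DNA on a urea gel, comparing fraction ligated times concentration. A plateau there implicates the beacon. Scouts that are lag-free and match the gel can stay.

Then I'll divide initial slopes by the sealed-minus-nicked calibration slope, fit Michaelis–Menten, and divide Vmax by enzyme concentration. That kcat will be extrapolated, so I'll see whether it survives dropping my top point. If Km lands near the ceiling, I need gel time courses.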